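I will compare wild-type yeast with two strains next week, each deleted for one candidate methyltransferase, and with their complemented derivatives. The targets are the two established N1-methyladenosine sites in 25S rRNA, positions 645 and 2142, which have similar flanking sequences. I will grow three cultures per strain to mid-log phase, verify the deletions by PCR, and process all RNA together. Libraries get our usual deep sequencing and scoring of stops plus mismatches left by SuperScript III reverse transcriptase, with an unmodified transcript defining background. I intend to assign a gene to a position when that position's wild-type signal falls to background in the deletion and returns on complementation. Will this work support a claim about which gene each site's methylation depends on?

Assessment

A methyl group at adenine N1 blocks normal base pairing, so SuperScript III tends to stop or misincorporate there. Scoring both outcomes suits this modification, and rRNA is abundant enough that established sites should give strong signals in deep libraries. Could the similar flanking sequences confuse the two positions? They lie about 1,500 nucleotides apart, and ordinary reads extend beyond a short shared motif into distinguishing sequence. Must the two sites be detected equally well? Any read that passes the methylated base and inserts the correct nucleotide looks unmodified, and I cannot assume that this happens equally often at both, whatever their flanks. That would matter for ranking their methylation levels. Here, though, each position is compared with itself across strains, so it only needs a wild-type signal clearly above the unmodified transcript.

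Could a deletion erase that signal for another reason? Making less rRNA would reduce coverage without removing the fraction of reads that stop or mismatch, and processing the samples together makes selective chemical loss implausible. A second mutation would not be corrected by restoring the candidate gene. The gene might act indirectly, but that would still count as dependence.

Yes, I am confident that loss to background and return on complementation, consistent across three cultures, would support assigning that gene to that position. Go ahead as planned.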